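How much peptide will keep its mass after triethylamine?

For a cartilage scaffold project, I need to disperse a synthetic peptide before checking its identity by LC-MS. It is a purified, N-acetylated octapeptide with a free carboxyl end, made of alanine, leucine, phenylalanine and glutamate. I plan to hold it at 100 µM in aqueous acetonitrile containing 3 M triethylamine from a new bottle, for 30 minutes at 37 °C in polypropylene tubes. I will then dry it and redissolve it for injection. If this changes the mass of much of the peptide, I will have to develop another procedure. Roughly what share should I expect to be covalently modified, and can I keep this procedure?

Picture two portions of this peptide, one dissolved and injected directly, the other taken through your procedure. The second meets a strong dose of base, whatever impurities the base carries, mild warmth, plastic and a drying step. For its mass to change, one of those must find something on the peptide to react with.

The impurities deserve attention because 3 M triethylamine is a 30,000-fold excess over the peptide. An aldehyde present at only one part in ten thousand would still outnumber it, and a new bottle does not guarantee purity. However, aldehydes need a partner such as a free amine, a thiol or a reactive ring. Your amino end is capped, and there is no lysine, cysteine, histidine or tryptophan. Alanine, leucine and phenylalanine offer nothing suitable, and none of your residues oxidizes readily. The carboxyl groups will simply form salts, since nothing here activates them to make amides.

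Next comes the alkalinity itself. Backbone amides and the acetyl cap hydrolyze far too slowly for half an hour at 37 °C to matter. There is no asparagine or glutamine to deamidate, and the cap prevents an amino-terminal glutamate from cyclizing in the usual way. Any slight epimerization would leave the mass unchanged.

Finally, both portions would share the same instrument, so could it mislead you? Leftover triethylamine can give an ion about 101 mass units above the protonated peptide, but that is a loose association, with no new covalent bond. Drying removes the bulk of the amine, and chromatography separates the remainder from the peptide. Sticking to polypropylene could reduce recovery, but would not alter identity.

Expect essentially none of the peptide to be covalently modified, probably less than 1%. I am confident of this because the sequence has no group that reacts appreciably under these conditions. Keep the procedure as planned.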